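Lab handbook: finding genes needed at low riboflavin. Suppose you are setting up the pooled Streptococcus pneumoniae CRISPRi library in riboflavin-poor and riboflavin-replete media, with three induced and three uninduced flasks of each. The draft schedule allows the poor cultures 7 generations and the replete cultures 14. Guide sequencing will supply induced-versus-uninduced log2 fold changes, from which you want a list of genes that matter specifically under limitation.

A quick list made by halving the replete values could include genes unrelated to riboflavin. In pooled pneumococcal CRISPRi, log2 fold changes do not grow proportionally between 7-generation and 14-generation conditions.

1. Revise the schedule to equalize generations and handling, because that removes any need for duration correction.
2. If you cannot, graph replete against poor values and highlight nearly empty guides, whose depletion cannot be measured precisely.
3. Divide by generations when the graph is straight with slope about two. If just the highlighted guides curve away, record those as bounds and divide the others.
4. Otherwise, collect replete cultures at both durations, handled identically, to separate duration from medium. Should the mismatch vanish, leave the original difference intact, since it could be biological.
5. Should it remain, repeat with equal generations or try cyclic LOESS on estimated strain doublings. This smooth alignment of samples has uncertain accuracy here and can flatten real library-wide effects.
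6. Verify every hit that relies on the alignment with an individual mutant before listing it.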